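An assay developer would assume that a fluorescent probe tumbling more slowly in cell extract has bound its target. Yet dissolved DNA and RNA raise the same reading with no target present, probably by thickening the liquid. An extract rich in nucleic acid seems rich in the protein.

My other reading was on gene silencing, where RNA hairpins are ranked by how well they dim a fluorescent gene joined to their target. Long inserts and distant target sites tend to leave more light, possibly because translation continues after the cut, so good hairpins look weak. In both papers, something besides the advertised property pushes the number up.

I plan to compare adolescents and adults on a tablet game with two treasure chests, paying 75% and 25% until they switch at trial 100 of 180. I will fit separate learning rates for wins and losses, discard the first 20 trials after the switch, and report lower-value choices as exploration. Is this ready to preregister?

I too am counting an event with two possible origins, so the group better supplied with the unwanted one will be credited with the wanted one. My nucleic acid, or my distant site, is the habit built over 100 trials. If adults form stronger habits, I could call them more exploratory, or miss a real adolescent excess. Unlike nucleic acid, habit can't be digested out, so I must estimate it.

The plan isn't ready. After the switch, the lower-valued chest is mostly the former favourite, and habit can persist dozens of trials after values adjust. Neither discarding trials nor splitting learning rates removes it. I'll fit whole sessions with a trace of past choices, estimating its decay, and give habit and randomness separate parameters. This isn't a validated correction, so I'll first simulate groups differing only in each, on my schedule. If the analysis can't distinguish them, I'll preregister a "lower-value choice rate" with both interpretations.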